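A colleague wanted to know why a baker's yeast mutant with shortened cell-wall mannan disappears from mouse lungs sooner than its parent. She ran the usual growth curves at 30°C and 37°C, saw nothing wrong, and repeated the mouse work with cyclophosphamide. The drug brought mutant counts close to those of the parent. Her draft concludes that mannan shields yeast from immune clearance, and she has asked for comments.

She should first grow the parent, mutant and complemented strain at 36, 37, 38 and 39°C, alongside 30°C, in broth and as dilution spots. Healthy mice approach 38°C every night, and a mutant that looks normal at 37°C can fail there. Cyclophosphamide can cool mice by about 1°C, so it could rescue this strain simply by removing that peak.

With medium temperatures verified to ±0.2°C, she should divide mutant growth rate by parent growth rate in at least three independent runs. A ratio that falls with warming, and is corrected by complementation, reveals an intrinsic defect. She also needs day and night core temperatures from drug and vehicle groups. If the ratio is worse at the vehicle group's temperatures, her rescue is ambiguous.

She can then warm treated mice to match controls. Losing the rescue would support a thermal cause, while keeping it would support immunity or another drug effect. Evidence for rescue by cooling is limited and indirect, so her conclusion may survive, but the draft does not yet establish it.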